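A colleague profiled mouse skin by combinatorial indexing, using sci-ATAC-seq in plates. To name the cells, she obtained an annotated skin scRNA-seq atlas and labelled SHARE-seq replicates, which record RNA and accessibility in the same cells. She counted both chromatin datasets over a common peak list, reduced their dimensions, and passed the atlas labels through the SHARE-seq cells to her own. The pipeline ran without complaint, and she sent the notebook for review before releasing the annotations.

Using SHARE-seq as a bridge is sound, but I would rerun the transfer on gene activity before release. Indexed libraries share the main weakness of droplet libraries, which is that each cell yields fragments from only a small share of its open sites. A bridge makes it possible to use peaks without making them any less sparse. Totals per gene sacrifice distal enhancers, yet can produce more accurate labels, probably because they are less noisy.

The essential revision is to recount both chromatin datasets over gene bodies extended 2 kb upstream, using one gene annotation and one normalization. She should keep the SHARE-seq cells and substitute this matrix for their peaks. In Seurat, that means recomputing their ATAC reduction from it, projecting the sci-ATAC-seq cells into that space, and repeating the transfer.

Partial least squares regression is an alternative route:

1. Encode the atlas's K types in Y as +1 for membership and −1 otherwise.
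2. Fit Y ≈ X_atlas B on normalized expression, trying K components first and refining by cross-validation.
3. Rescale X_SHARE B to get scores S, without converting them to hard labels.
4. Fit S ≈ Z_SHARE C by the same method, with Z holding gene activity.
5. Rescale Z_sci C and label each cell by its maximum.

The benefit is not established for skin or these platforms, so she should measure it. After reconciling label names, she can rotate the bridge through the SHARE-seq replicates and predict the remainder from chromatin only. Balanced error, which averages the misclassification rates of the types, should decide between inputs and between normalizations. This will not capture differences between the two platforms. Closely related follicle states deserve a separate look, since peaks could still prevail where enhancers carry the distinction. She should also retain the peak matrix for work on individual regulatory elements.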